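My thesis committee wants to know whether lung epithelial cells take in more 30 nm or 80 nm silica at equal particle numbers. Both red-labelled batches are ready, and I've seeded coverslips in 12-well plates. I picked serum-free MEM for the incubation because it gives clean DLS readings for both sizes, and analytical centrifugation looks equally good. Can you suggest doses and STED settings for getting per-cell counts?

Your medium matters more than any microscope setting, so supplement the MEM with 10% fetal bovine serum. Clean cuvette readings say little about silica touching a membrane, where, without serum, it can collect into micrometre-sized lumps that survive washing. They drive avalanche photodiodes into saturation and defeat watershed, and using less light simply erases the single particles.

For about 9 × 10¹⁰ particles/mL, make fresh dilutions of 2.3 µg/mL at 30 nm and 43 µg/mL at 80 nm. Give each well 1 mL for five hours at 37 °C, then rinse twice and fix.

Serum proteins will probably obscure the smaller particles in DLS. Assess dispersion on a test coverslip of each size, looking for well-separated spots and no big lumps on the cells. If lumps persist, scale both doses down together.

Then acquire whole cells with 30 nm pixels and 130 nm steps. Follow deconvolution with Otsu thresholding and watershed, keeping only fully internal objects. Tell your committee that these are object counts, since a single spot can conceal several 30 nm particles.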